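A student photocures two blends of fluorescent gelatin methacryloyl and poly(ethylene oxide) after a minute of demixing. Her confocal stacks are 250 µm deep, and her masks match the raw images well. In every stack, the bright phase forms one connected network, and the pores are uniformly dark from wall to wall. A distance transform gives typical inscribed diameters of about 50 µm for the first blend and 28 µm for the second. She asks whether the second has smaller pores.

Question 1. What does the usual distance transform measure, and when does it mislead?

It measures distance to the nearest matrix voxel. When coarsening leaves matrix droplets inside pores, they act as walls and can halve the diameters despite correct segmentation.

Question 2. Could that explain her result?

No. Her pore interiors are entirely dark and all the matrix is connected, so every distance ends at a real wall.

Question 3. How should she proceed?

She should use the diameters as calculated and report smaller pores in the second blend, with the usual variation between replicate gels.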